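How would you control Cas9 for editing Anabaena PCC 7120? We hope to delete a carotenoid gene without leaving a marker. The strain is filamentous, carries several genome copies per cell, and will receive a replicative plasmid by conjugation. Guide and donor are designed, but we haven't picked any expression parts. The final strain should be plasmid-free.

Best answer: You need a potentially lethal activity to lie dormant and then deal with many copies of its target. In that position it is tempting to choose the weakest parts available, but whatever reduces unwanted activity may also starve the intended reaction.

In your filaments, leak would cost exconjugants, while too little induced Cas9 would probably leave wild-type copies behind. Optimising colony numbers alone could therefore select a poor editor. I'm extrapolating from polyploid Synechocystis, where PconII designs reportedly edit badly and riboswitch C manages to be both feeble and leaky.

The combination that works there is a strong promoter with a tight switch: Ptrc, its 5′ UTR, the constant region and theophylline riboswitch B. Make that your first candidate, and compare it with an E* version, a PconII version and a control lacking Cas9 expression. Select without inducer, fragment the filaments, and plate with and without theophylline, beginning at 0.25 mM. A suitable design should give many exconjugants, substantial killing on induction and survivors lacking the wild-type allele. For curing, try PnrsB driving LVA-tagged MazF, first testing whether Anabaena needs the Synechocystis nickel regulators supplied too.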